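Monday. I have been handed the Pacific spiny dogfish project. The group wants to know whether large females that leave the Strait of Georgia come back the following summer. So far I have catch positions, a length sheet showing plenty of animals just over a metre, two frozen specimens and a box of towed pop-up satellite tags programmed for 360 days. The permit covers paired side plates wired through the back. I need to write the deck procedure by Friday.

A track accumulates only while the fish tows its tag, so a year of data means a year of pulling on two wires. My instinct is to put them under the rear of the first dorsal, away from the spine. But in spurdog, wires can creep through that thin muscle and come out after six or seven months. I would miss the return journey. What matters most, then, is getting the front wire into the cartilage at the spine's base.

First I will thaw and dissect a specimen of matching size. Nobody has established a depth, so I must see where the cartilage lies and how much room there is above the backbone.

For each fish I need two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads to go under them, 0.8 mm stainless steel wire and 1 mm braided nylon for the harness.

On deck, I will hold a padded plate on each side below the fin, front holes over the base of the spine. I will drive the first hollow needle across through the cartilage just where the spine begins, keeping off the hard spine and the vertebrae. It should feel firmer than muscle. The second needle goes parallel, one hole spacing back, through the muscle under the fin. Then I will draw the wires through, secure the plates and size the loop so that the tag trails clear of the fin with little slack to snag.

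Afterwards I will sort early endings by cause, separating shedding from recapture, sensor faults and constant-depth releases, which may mean death. I will retrieve what tags I can, since an early one still carrying its plates and harness suggests pull-through, and examine recaptured fish for shifted wires.

I should tell the group that the support is slim and comes from pregnant spurdog. Our species, smaller fish and anything beyond a year are untested. A successful six-month pilot would not settle it.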